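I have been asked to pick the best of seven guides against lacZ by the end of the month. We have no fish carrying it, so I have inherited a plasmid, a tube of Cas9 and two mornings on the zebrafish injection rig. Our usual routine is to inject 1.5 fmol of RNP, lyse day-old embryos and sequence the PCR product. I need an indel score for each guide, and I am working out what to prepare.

Where will my template actually be? Much of the plasmid will probably stay in the cytoplasm, while editing happens mostly in nuclei. Our routine would amplify all of it, and I could throw away a good guide over a clean-looking trace. Extra washes would never reach that intracellular DNA. So I need a nuclear prep, which means making 1 M sucrose in PBS and booking the cold centrifuge.

I also need double our RNP, about 3 fmol. That goes into the yolk after 10 pg of plasmid goes into the cell, since premixing would allow cutting in the needle.

At 24 hours I will dechorionate, wash and grind 20 embryos on ice, then pellet at 10,000 × g. I will resuspend in 200 µL of buffer, underlay 200 µL of sucrose and spin at 5,000 × g, twice over. Each spin takes 8 minutes. Only then come proteinase K, heat inactivation, backbone PCR and TIDE.

I have little evidence for how large the dilution is. I will keep the first supernatant and see whether it really shows less editing than my nuclei.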